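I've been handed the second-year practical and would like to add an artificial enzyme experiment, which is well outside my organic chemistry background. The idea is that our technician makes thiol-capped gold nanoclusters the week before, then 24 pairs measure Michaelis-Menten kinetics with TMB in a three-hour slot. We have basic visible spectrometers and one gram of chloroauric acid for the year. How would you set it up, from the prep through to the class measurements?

I'd use glutathione-capped clusters and have each pair vary TMB at fixed peroxide. Their activity depends on the prep, so pilot the experiment well before term.

For 200 mL, mix 158 mg of chloroauric acid trihydrate (2 mM) and 184 mg of reduced glutathione (3 mM) in water. Avoid metal spatulas. Bring to pH 10 with about 2.8 mL of 1 M NaOH, then stir at 70 °C for 24 hours. Growing them in base gives much more active clusters than the usual orange-glowing prep at about pH 2, so judge them by rate, with a small unadjusted batch as a check in the pilot. Dialyze overnight at 3.5 kDa, since leftover thiol suppresses the color, and refrigerate. One batch covers the class, and your gram makes six.

The assay itself needs acid. Each 2 mL cuvette gets pH 4 acetate buffer, 100 mM peroxide and one of six TMB concentrations from 0.05 to 0.8 mM, with DMSO constant at 5%. Try 20 to 200 µL of clusters and read at 652 nm every 15 seconds for three minutes. In the pilot, adjust clusters and peroxide until the fastest run gains 0.1 to 0.2 absorbance units per minute. If it stays sluggish, Prussian blue nanoparticles are a cheap, livelier substitute.

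Allow 30 minutes for briefing, 90 for duplicates and catalyst-free blanks, and 60 for analysis. Pairs sharing spectrometers can pool replicates. Students convert slopes using 39,000 M⁻¹ cm⁻¹ and fit apparent Km and Vmax.

Have the technician dilute the corrosive 30% peroxide that morning, wrap the TMB in foil and check one run.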